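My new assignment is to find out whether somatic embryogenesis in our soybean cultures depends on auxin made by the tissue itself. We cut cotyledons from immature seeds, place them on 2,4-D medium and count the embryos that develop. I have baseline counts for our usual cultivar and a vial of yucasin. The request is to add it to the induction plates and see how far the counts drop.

I need to settle the timing first. Freshly dissected Arabidopsis embryos can all die on yucasin, whereas one day without it allows survival. That is one laboratory's observation and may not hold for soybean. I will therefore pilot immediate exposure against exposure after one inhibitor-free day, each with identically handled solvent controls, and score survival and growth separately from embryos. Then I will use a schedule and dose that keep the cotyledons alive. Otherwise, I could report an absolute need for auxin synthesis when I had merely killed the tissue.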